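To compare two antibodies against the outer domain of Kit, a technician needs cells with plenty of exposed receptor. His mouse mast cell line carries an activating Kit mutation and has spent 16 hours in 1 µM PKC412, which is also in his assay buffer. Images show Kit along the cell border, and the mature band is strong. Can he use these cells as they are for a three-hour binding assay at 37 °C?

Surface Kit reflects delivery minus uptake, and kinase activity drives uptake. When mutant Kit is active, blocking clathrin alone apparently redirects it through rafts to degradation within three hours. That case calls for 50 µM Pitstop 2 plus 1 µg/mL filipin, with confirmation that mature Kit persists.

Here, PKC412 inhibits the kinase throughout, removing the drive for uptake. Antibody binding requires no signalling, so he can proceed as planned. Because retention results vary across labs, he should confirm the border staining and mature band at the endpoint.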